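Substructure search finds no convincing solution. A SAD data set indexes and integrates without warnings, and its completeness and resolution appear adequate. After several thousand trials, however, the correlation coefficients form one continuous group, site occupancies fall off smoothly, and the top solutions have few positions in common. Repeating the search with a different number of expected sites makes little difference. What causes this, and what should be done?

Most likely the anomalous signal is too weak to locate the sites, because there are few ordered scatterers or the differences are buried in noise. Data can process well without being accurate enough for SAD.

Check the anomalous half-set correlation by shell first. You want it well above 30% at low resolution, with d″/σ clearly above the noise value of 0.8. If it is near zero throughout, confirm that Friedel mates were kept separate and that the wavelength was on the high-energy side of the edge. Then check incorporation, by mass spectrometry for selenomethionine or a fluorescence scan of a back-soaked crystal for a derivative. Poor incorporation calls for fresh labeling or a different soak. If the element is there, collect several 360° sweeps at low dose in different orientations and merge isomorphous crystals.

In multi-crystal sulfur SAD, the differences are only about 1%, so scaling errors can bury them at any multiplicity. Before rejecting crystals or collecting more, give all the consistently indexed, unmerged data to phenix.scale_and_merge, which scales locally and weights data sets to preserve anomalous differences. Include isomorphous sets whose own anomalous correlation is near zero. It may not always help, so compare the signal and search results with your original merge.

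If there is signal at low resolution only, noisy outer shells may be swamping the search. Cut the data where the anomalous correlation drops to about 30%, try cutoffs in 0.3 Å steps on either side, and run at least 10,000 trials each. For marginal cases, try phenix.hyss with Phaser completion.

Radiation damage is the next suspect, shown by relative B factors drifting by more than about 10 Å² or rising Rmerge in late frames. Reprocess the earliest complete portion and search again.

If the signal is strong, question the symmetry. Run Xtriage for twinning and translational pseudosymmetry, and search with the alternative screw axes and in lower symmetry. Swapping enantiomorphs will not help at this stage.

A real solution usually stands apart in the CCall versus CCweak plot, recurs in independent trials, and gives a clearly better map in one hand after density modification. If none appears, try molecular replacement with a predicted model, since even a partial solution can reveal sites through MR-SAD. Failing that, make a stronger derivative, such as tantalum bromide, and collect a matching native for SIRAS.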